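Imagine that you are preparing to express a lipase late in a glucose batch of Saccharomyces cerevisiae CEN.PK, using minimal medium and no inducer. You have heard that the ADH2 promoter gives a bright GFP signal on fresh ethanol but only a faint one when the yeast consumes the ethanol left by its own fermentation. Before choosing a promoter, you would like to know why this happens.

**Question 1. Why does ADH2 stay weak after the glucose is exhausted?**

The cause is unknown, although the gap itself is large, at roughly 30-fold in this strain and type of medium. Conditions in the spent medium are one possibility, because cells that have passed through the diauxic shift turn ADH2 on quickly in fresh ethanol medium. That does not settle the matter, since the two kinds of culture also differ in density, growth phase, preculture, buffer and vessel.

**Question 2. How would you find out whether the gap exists in your system, and what would the result show?**

Grow ADH2-GFP side by side on 20 g/L glucose and on 2% v/v ethanol, using identical vessels and the same base medium. Include SSA1-GFP and a strain without GFP as controls. Read the ethanol cultures at mid-log. Read the glucose cultures at 24 and 48 hours, and confirm that their glucose is gone.

If ADH2 is high only on supplied ethanol, you have confirmed the gap without identifying its cause. If it is low in both cultures, suspect the construct, buffer or medium.

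**Question 3. How can you choose a promoter for the lipase without knowing the mechanism?**

Follow the candidates over time in your production medium, measuring glucose and ethanol to place the shift. Screening on ethanol alone would make ADH2 look like a strong choice for a batch in which it gives little.

Try SSA1 and HXT7 first, as both rise while ADH2 remains low. SSA1 peaks at about 48 hours and gives some expression on glucose. HXT7 peaks at about 24 hours, but only modestly, so compare both for a one-day harvest. Retain ADH2 if your own batch shows it to be strong, or if having no lipase during growth on glucose matters more than yield. Otherwise, begin with SSA1 for a two-day harvest and confirm the choice by assaying the lipase.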